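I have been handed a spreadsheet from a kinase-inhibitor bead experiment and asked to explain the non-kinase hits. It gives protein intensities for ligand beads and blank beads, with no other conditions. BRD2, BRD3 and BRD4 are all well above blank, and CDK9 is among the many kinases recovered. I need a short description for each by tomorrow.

Hits like these can arise when the tethered inhibitor slips into bromodomain acetyl-lysine pockets, which requires no obvious mimic. Quite different ligands, VI16743 among them, enrich this trio. I shouldn't credit CDK9 just because it is there: the beads can catch it independently, and BRD2 and BRD3 lack BRD4's motif for recruiting it. I'll describe all three as putative direct binders, with indirect capture not excluded. Since I only have enrichment, I'll request separate BET-inhibitor and CDK9-inhibitor titrations. Leaving with the former while outlasting CDK9 with the latter would support my description.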